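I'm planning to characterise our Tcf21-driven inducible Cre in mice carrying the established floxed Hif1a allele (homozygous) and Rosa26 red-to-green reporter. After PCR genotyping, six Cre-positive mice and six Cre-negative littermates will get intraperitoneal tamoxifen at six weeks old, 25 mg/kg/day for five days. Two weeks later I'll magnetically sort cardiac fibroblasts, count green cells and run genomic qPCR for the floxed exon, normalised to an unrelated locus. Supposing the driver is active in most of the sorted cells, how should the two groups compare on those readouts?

Most of the sorted cells from your Cre-positive mice should be green, with a correspondingly large drop in the floxed exon signal. The Cre-negative cells should stay red and retain both copies.

Both groups get tamoxifen, but only one has Cre to act on the loxP sites. Two weeks is ample for GFP to accumulate, and because you're measuring genomic DNA, you don't have to wait for RNA or protein to decay. If, say, 70% of cells lose both copies, the exon should read about 0.3 of control, or roughly 1.7 cycles later after normalisation.

I do wonder whether green could overstate deletion, since the reporter needs one recombination event and Hif1a needs two. But this is an established floxed allele, five daily doses give Cre repeated opportunities, and your qPCR measures the deletion directly. I'd expect a modest gap at most, which wouldn't blur the difference between groups. The remaining exon signal will come from unrecombined alleles and any non-fibroblasts carried through the sort, so six mice per group should separate clearly on both readouts.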